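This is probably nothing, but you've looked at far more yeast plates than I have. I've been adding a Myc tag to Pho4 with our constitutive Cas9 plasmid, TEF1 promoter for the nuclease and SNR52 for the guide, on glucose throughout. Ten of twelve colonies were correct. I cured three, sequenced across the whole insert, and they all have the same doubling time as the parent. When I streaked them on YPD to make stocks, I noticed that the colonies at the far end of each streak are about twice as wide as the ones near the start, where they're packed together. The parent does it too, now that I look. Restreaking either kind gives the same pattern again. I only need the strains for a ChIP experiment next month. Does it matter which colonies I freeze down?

No, it doesn't matter. Crowded colonies compete for nutrients and stay small, while isolated ones at the end of a streak have more to themselves. The parent does the same and both sizes give the same pattern on restreaking, so this isn't a heritable difference. With the inserts sequenced and doubling times normal, your strains are ready to freeze.

- Take one well-isolated colony from each of the three cured clones, simply because it is easier to pick cleanly.
- Grow each overnight in YPD, mix with sterile glycerol to 15 to 20% final, and store at −80 °C. Keep the clones separate so that they can serve as independent replicates.
- Freeze the parent alongside them as your untagged ChIP control.

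Next month, streak from the stocks about three days before starting cultures. Pho4 is mostly cytoplasmic when phosphate is plentiful, so include a phosphate-starved sample, with the PHO5 or PHO84 promoter as your positive locus.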